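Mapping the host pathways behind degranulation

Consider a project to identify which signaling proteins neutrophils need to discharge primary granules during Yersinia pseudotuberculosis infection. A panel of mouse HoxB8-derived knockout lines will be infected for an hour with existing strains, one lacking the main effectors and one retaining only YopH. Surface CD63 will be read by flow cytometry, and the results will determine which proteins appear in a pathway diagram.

Surface CD63 can change without a matching change in granule release. Cells lacking SYK, BTK, PLCγ2 or SLP-76 display less of it at rest. They remain dimmer than controls after stimulation, although their fold rise is as large or larger. A diagram drawn from infected samples alone would confuse starting level with responsiveness.

The marker can also persist when cargo release stops. YopH alone blocks myeloperoxidase (MPO) release while leaving roughly half the usual proportion of CD63-positive cells. That contrast depends on separate assays at different bacterial doses, and MPO, which only about doubles on stimulation, could miss a remnant of secretion.

Begin with parental cells and a few representative combinations of knockout and strain. Give each its own uninfected wells. From every well, assay the supernatant for MPO and stain the cells for CD63, so that both measurements share one dose. Perform three independent experiments.

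For each readout, report the fold rise (infected divided by uninfected) and the absolute increase (infected minus uninfected). Both are needed because an ordinary fold rise from a low start can conceal a smaller response. Taking parental cells with effector-deficient bacteria as the control, calculate:

Percent inhibition = 100 × [1 − (test increase/control increase)].

Where resting levels differ, retain separate baselines and stain permeabilized cells for total CD63. Provided parental cells stain well above background, an equal or higher total in the knockout excludes a shortage of the protein. Verify the shift in an independently made knockout, since one clone can mislead.

Finally, compare the two inhibition values, remembering that MPO is a cross-check with no proven advantage in ranking. Where they agree, build the diagram from CD63. Where they differ by more than experimental noise, confirm with a second cargo such as elastase, and assign the protein its place according to released cargo.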